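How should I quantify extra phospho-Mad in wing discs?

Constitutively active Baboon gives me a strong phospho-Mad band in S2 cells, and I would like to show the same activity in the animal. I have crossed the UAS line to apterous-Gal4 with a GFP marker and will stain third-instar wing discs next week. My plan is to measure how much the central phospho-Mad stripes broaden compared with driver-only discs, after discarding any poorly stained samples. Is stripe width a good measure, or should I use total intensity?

Keep the faint discs, because your stripes may weaken or vanish. Unstimulated S2 cells have little phospho-Mad to lose, whereas discs already make it through Thickveins. Predict these two terms separately:

Observed signal = remaining endogenous signal + direct Baboon output.

Excess Baboon can shrink the first, probably by occupying Punt, the type II receptor that Thickveins also needs. The second can stay small because Baboon's preferred substrate, dSmad2, outcompetes Mad.

1. List the shared components left at endogenous levels, starting with Punt. If Punt is limiting and dSmad2 is plentiful, predict a decrease. Weak transgene expression makes this less likely.

2. Map the driver with GFP. Measure intensity in the central stripes for loss and in lateral cells for gain. Ventral stripes outside the driver domain show whether staining worked. Include Thickveins RNAi as a reference for loss.

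3. Co-express Punt with activated Baboon, and express Punt alone as a control. This is the most useful extra cross. Recovery supports titration if Punt alone does little, and the signal may overshoot the normal pattern.

4. Test substrate competition by depleting dSmad2 with and without the transgene. A rise confined to the combination suggests that dSmad2 was blocking direct output. Use RNAi or a protein null, since a missense protein may still compete.

5. Repeat that combination with Thickveins knocked down. Persistent signal supports direct phosphorylation by Baboon.

6. Examine baboon mutants before claiming that the receptor normally restrains BMP signaling. Overexpression cannot establish that.

The evidence for suppression is limited and qualitative, so check it across several discs and with a second driver. Titration remains an inference even after rescue, since extra Punt might simply boost Baboon's own activity. Finally, assess later stages separately, because low larval phospho-Mad need not explain an adult wing defect.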